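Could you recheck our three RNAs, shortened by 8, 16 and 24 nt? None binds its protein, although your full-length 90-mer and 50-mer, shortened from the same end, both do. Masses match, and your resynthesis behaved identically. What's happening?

The likeliest explanation is that the three intermediate RNAs misfold. The 50-mer binds, so the deleted sequence is not essential, and matching masses plus identical resynthesis make a synthesis fault very unlikely.

Removing 8 to 24 nt probably leaves part of a stem without its partner, freeing it to pair with the binding region. Removing 40 nt eliminates that interfering stretch too.

Compare predicted folds for all five, then run them on a native gel. Try heating dilute RNA to 90 °C for two minutes, snap cooling and adding magnesium-containing binding buffer, although this only rescues a kinetic trap.

The best test is to mutate the suspected stretch or cover it with a complementary oligo, which should restore binding. If you just need a shorter binder, use the 50-mer.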